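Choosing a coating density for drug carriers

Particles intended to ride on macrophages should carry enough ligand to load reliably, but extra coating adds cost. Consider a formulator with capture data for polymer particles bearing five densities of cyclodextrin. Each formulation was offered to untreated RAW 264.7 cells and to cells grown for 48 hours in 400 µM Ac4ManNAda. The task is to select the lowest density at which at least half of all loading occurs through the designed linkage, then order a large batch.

The selection depends on which background is subtracted. Untreated cells are a poor choice because this labeling activates macrophages, increasing CD11b and adhesion and driving CD86 and F-actin to about the levels seen with lipopolysaccharide. Any resulting rise in general capture would be credited to the linkage, allowing too sparse a coating to pass.

Repeat the series with uncoated particles included, using a single labeled batch. Let C be its capture of a coated formulation and P its capture of uncoated particles. The linkage's estimated share is (C − P)/C. Choose the lowest density at which this reaches 0.5, and confirm that preblocking those particles with amantadine removes much of C − P. If U is uncoated-particle capture by unlabeled cells, P − U estimates the contribution of activation.

Before ordering, also measure uncoated-particle capture and CD86 after amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM), and Ac4ManNAc (400 µM). Expect partial activation from the free tags and none from ManNAc. Acetylation and endotoxin have not been excluded as contributors, so examine the Ac4ManNAc result and assay the stock.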